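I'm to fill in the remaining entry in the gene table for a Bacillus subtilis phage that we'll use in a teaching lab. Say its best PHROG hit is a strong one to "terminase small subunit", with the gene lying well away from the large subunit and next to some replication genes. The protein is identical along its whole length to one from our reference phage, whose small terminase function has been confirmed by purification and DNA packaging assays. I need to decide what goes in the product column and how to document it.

The main thing is to copy the label, "terminase small subunit", and cite the experimental work on the identical protein as its support.

When would I hesitate over a PHROG name? I would if the name were all I had and something contradicted it, particularly if it gave a genome a second copy of a normally single role in an unexpected place. A good score shows resemblance to a family, and a misnamed family hands its mistake to every member. In that situation I would read the structural hits and the neighbors before accepting or changing anything.

The position of this gene brings that to mind, but my evidence for its function doesn't depend on how anyone named the family. The same amino acid sequence, from end to end, has been shown to do this job. A structural search would offer only an indirect prediction of something already measured, and the replication genes next door don't outweigh the assays. There is nothing further to check.

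That leaves the routine work of making the entry.

1. I'll take the family number, probability and E-value from the ordinary search, which uses an HHblits profile built against UniRef30 and compared with PHROG in HH-suite. A strong hit meets our usual limits of at least 80% probability and an E-value of at most 1e-4.
2. I'll put the name in the product column unchanged, with no need for "putative".
3. I'll note the PHROG release, as for every other row.
4. In the evidence column, I'll give the reference protein's accession, state that the two are identical over their full length, and refer to the packaging assays.
5. I'll enter the coordinates as they stand and assign the gene to DNA packaging on the class map.

Then I'll hand over the table with this gene listed as the terminase small subunit.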